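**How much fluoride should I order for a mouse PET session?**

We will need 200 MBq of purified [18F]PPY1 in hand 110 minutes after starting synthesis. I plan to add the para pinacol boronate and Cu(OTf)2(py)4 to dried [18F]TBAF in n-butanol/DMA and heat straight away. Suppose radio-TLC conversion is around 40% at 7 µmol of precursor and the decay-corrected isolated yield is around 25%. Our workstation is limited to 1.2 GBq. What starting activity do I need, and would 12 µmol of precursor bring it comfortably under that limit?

**Best answer**

Change the order of addition before you size the delivery. Stirring the fluoride with the copper for 5 minutes, with no boronate present, gives about twice the conversion for this precursor at 7 µmol. That is a bigger improvement than you get by going to 12 µmol alone.

1. Dissolve 3 mg of boronate (about 7 µmol) in 300 µL DMA. In a second vial, dissolve equimolar Cu(OTf)2(py)4 (4.9 mg) in 100 µL DMA.
2. Dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate, and redissolve it in 200 µL n-butanol.
3. **Add the copper solution by itself and stir at room temperature for 5 minutes.**
4. Add the boronate solution and stir for 10 minutes at 110 °C.
5. Cool, quench with 1 mL water, take your TLC sample and purify.

Stick to those volumes, which give 1:2 n-butanol:DMA. At 1:9 you would lose about a third of the conversion. Stretching the heating to 15 minutes adds little.

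You can plan on roughly 80% conversion, but base the order on the isolated yield, which is about 50% after decay correction:

Starting activity = activity needed ÷ (decay-corrected yield × fraction remaining).

Your 110 minutes is one half-life of fluorine-18, so the original plan needs 200 ÷ (0.25 × 0.50) = 1,600 MBq. Extra precursor alone would bring that down only to around your limit, assuming similar recovery in purification.

The pre-stir extends the schedule to 115 minutes, when about 48% of the activity remains. You then need 200 ÷ (0.50 × 0.48), or about 830 MBq. The wait costs only about 3% in decay, and adding more precursor on top of it would make little difference.

Order 1 GBq for the start of synthesis to leave a margin, and run the pre-stirred reaction at 7 µmol.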